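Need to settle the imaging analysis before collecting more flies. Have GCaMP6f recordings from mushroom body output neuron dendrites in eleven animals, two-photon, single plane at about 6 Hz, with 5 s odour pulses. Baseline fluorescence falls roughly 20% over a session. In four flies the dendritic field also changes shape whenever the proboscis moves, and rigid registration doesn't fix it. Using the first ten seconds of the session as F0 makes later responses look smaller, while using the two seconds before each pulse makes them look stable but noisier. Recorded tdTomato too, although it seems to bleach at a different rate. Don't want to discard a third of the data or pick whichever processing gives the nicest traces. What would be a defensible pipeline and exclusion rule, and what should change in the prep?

I'd use a fitted baseline and exclude bad trials rather than whole flies. Bleaching alone makes responses shrink against a fixed F0, while two seconds gives you only twelve baseline frames, hence the noise.

Register non-rigidly on tdTomato, using NoRMCorre or Suite2p, and apply the shifts to both channels. Draw one generous dendritic ROI and subtract background. Fit a line or exponential through each channel's odour-free periods and use that as its F0. Only then divide normalised green by normalised red, since a raw ratio would drift.

The shape changes are probably axial movement, which single-plane registration cannot repair. Flag frames whose red image correlates poorly with its template, setting one threshold from quiet periods, blind to condition. Reasonable rules are to drop trials with over 20% of response frames flagged, and flies retaining under half their trials for any odour. Proboscis extension can be odour-evoked, so report losses by condition. Fix these rules now, then show whether the conclusion survives using the local baseline and omitting the four flies.

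In the prep, immobilise the proboscis with wax or UV glue. If movement persists, or flies must feed, cut muscle 16 and consider low-melting agarose over the brain. Lower the laser power and shutter between trials, keeping ten seconds of baseline. Checking against a reference z-stack will distinguish focal drift from bleaching.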